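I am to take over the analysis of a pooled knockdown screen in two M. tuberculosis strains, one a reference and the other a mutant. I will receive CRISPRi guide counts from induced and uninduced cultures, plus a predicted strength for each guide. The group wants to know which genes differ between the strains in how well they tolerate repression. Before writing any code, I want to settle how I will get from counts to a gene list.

Some genes in these screens have no dose response, with weak guides depleting about as much as strong ones. They tend to be genes that the reference already tolerates losing very poorly and the mutant tolerates even less. My first instinct, taking the area between the two curves, can miss them. Possibly both curves sit near a fitness floor and averaging dilutes a gap among weak guides, though I needn't assume that to proceed.

So I'll measure where the curves start as well as the area between them. That means no filter that throws out flat, strongly depleted genes for fitting badly.

The response will be induced versus uninduced log2 fold change at a common generation count, and 25 will do. With strength s running from 0 to 1, I can fit f(s) = B/(1 + exp(−H(s − M))) by Bayesian methods, separately for each gene and strain. B is the level where depletion plateaus, H is how steeply it gets there, and M is the halfway point.

Two settings need attention. The value f(0) stays free, since it stands for a hypothetical weakest guide that still targets the gene. And M must be able to fall below zero, or no curve could start more than halfway to its plateau.

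For all genes, I'll take posterior intervals for area and for f_mutant(0) − f_reference(0). A difference below zero says the mutant is predicted to pay more for the faintest knockdown. One 95% interval excluding zero is enough for a call. Insisting on area as confirmation would put me back where I began.

Poor fits could produce spurious intercept calls, so genes found only that way get a look at the raw data. I want several weak guides whose strain gaps consistently exceed those of comparably depleted guides in uncalled genes.

The group will get both sets merged into one candidate list, with each gene's source score beside it.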